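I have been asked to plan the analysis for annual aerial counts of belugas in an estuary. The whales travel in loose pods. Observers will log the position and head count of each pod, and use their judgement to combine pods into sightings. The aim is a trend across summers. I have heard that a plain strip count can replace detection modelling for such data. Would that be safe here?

What could go wrong if I just fit a curve? With juvenile bluefin tuna, distant sightings are scarcer but larger, and the fish recorded stay about level, most plausibly through spotters separating close clusters and pooling far ones. If pooling alone gave me a detection probability of 0.8, I would add 25% for whales already on the sheet.

A strip avoids that scaling. That makes it serviceable, but I can't infer that it lands closer to the truth, or assume belugas follow tuna.

So I need summed pods and summed whales in equal distance bands, each pod at its own position, with intervals from resampling transects. Sighting counts go alongside, but the sums decide. For a strip, I would admit a whole sighting whenever one pod lies inside, watch that the share of whales brought in from outside stays similar between summers, and check that halving the width preserves the trend.

If the sums fall, I'll narrow the range or fit detection. If their intervals exclude any loss that matters, I'll start with the strip and call it a relative index.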